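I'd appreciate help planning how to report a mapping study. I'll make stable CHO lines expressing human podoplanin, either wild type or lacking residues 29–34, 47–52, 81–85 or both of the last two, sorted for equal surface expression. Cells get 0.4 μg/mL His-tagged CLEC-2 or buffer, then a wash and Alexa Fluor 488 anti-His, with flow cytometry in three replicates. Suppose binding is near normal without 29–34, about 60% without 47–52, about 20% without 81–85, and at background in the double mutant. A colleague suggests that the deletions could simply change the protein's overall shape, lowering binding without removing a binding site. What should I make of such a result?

Your colleague's concern would carry weight for a compactly folded protein, since equal surface expression would not cancel a folding defect. Podoplanin's ectodomain, however, is a largely disordered, heavily O-glycosylated mucin-like chain, with little overall fold to disrupt. CLEC-2 recognises short acidic motifs with an adjacent sialylated glycan, and both 47–52 and 81–85 fit that pattern. Shortening the chain by five residues is unlikely to cost 80% of binding at a distant site, and the harmless 29–34 deletion shows that deletion alone need not impair binding.

The mutants do also lose the glycans on any deleted threonines. Because the glycan is part of the recognition site, that still counts as removing a site, although you cannot separate the peptide and sugar contributions. Your expression matching should hold provided the sorting antibody binds outside the deletions.

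I would report that both segments contribute to CLEC-2 binding, with 81–85 contributing more at 0.4 μg/mL, that removing both abolishes detectable binding, and that 29–34 is dispensable. Two binding sites are the likeliest explanation, and a global shape change is unlikely. Present the percentages as relative binding, not affinities or additive shares. Point substitutions could refine the map, but this conclusion does not depend on them.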